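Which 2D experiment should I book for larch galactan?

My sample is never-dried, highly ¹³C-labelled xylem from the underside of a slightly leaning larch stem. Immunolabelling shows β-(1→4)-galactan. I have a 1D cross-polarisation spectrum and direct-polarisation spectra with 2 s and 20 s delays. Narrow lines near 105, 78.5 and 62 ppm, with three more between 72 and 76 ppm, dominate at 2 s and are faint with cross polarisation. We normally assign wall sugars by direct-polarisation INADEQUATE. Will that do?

Yes, book your normal experiment. The deciding observation is that your galactan lines are narrow and favoured at 2 s. This is how mobile chains behave, and their weak cross-polarisation signal agrees.

Wood from beneath a leaning conifer can be harder. In severe pine compression wood, galactan is relatively rigid and disordered, so its signals remain broad and overlap cellulose however you excite them. The remedy there is CP-PDSD, a spin diffusion experiment, with 30 ms mixing and subtraction of opposite-wood slices at the galactose C4 positions. That behaviour is not established for every conifer or degree of lean, and your three spectra are the right way to check.

Run direct-polarisation INADEQUATE with the 2 s delay, keeping hydration and temperature as they were. Trace the bonded pairs from C1 at 105 ppm to C6 at 62 ppm, checking that each pair appears at the sum of its shifts in the double-quantum dimension. Those connections will tell you which of the three middle lines belong to C2, C3 and C5.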